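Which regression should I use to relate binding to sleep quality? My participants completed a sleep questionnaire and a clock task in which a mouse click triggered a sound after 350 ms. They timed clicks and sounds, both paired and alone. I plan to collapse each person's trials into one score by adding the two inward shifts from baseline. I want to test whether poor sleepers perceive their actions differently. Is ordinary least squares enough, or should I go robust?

Check the score first, because neither regression can tell you what it measures. Someone who sometimes reports the sound instead of the click, and vice versa, gains about twice their error rate times the delay. At 3%, that adds roughly 20 ms to your score. If poor sleepers mix up events more often, you can get a slope with no perceptual difference.

Return to the untrimmed trials, with the click as time zero. Use each participant's baseline means and variances to fix two normal densities, adding 350 ms for the sound. Fit click reports as (1 − p)·f(click) + p·f(sound), swapping roles for sound reports and sharing p. Also fit a null with p = 0 and causal-inference models, in which a free causal prior governs integration through probability matching or model averaging. Compare AIC within each participant, regarding differences below about 2.5 as undecided.

Specify in advance that you will run the regression with and without those best described by false reports, and report p and model counts alongside it. Evidence on how common such participants are is thin, so estimate it in your sample and test recovery on simulated data with your trial counts.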